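Cells bring their past into an experiment. Give a cancer line several days in reduced serum, and it can almost stop forming colonies in soft agar, even though the agar contains full serum. Nobody knows why.

Or take yeast's ADH2 promoter. It is strong in cells grown on ethanol, but weak in minimal medium when they reach ethanol by exhausting glucose, possibly because protein synthesis is then limited. In both cases, knowing the present medium isn't enough.

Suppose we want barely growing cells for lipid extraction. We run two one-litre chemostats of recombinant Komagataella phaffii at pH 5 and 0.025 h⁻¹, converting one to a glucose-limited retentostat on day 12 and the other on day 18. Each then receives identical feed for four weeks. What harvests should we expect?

Our final conditions match, but the lead-in differs, and physiological states can outlast their causes. The chemostat corresponds to the serum preculture, and retention to the agar. That tells us where to look, but the direction has to be known for this yeast.

Although both cultures pass five volume changes, the longer wait can nearly double maintenance, the glucose spent on staying alive, and lower viability and yield. The evidence covers one strain, and the mechanism is unknown. So expect a smaller second harvest, heading towards roughly half the viable biomass if death and production are slight. For two similar harvests, stagger the inoculations, confirm steady state, and switch each at about seven volume changes, around day 12.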